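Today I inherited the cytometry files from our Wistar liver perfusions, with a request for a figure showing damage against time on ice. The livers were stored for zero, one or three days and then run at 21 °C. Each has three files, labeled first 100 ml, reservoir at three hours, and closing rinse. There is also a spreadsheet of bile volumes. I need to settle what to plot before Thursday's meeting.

My instinct is to open the first-outflow files, but those could make day three look healthier than day one. The most damaged livers shed their intact hepatocytes late, so I need the sample that gathered cells throughout recirculation. That means the reservoir, as the closing rinse would narrow the differences. I will confirm it was mixed and drawn before rinsing, then plot hepatocytes as a percentage of all nucleated cells, with absolute counts underneath. Since the measure is barely validated, I will compare only groups and check that higher shares accompany lower bile volumes.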